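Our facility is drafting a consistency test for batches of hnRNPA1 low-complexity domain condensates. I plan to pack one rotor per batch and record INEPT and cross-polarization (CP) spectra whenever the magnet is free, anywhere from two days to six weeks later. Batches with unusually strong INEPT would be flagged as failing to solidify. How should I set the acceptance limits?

Your rotors will be measured at very different ages, and strong INEPT need not mean little solid. In condensates of a FUS fragment, weeks-old samples give more INEPT signal than fresh ones despite the solid that CP detects. Results on this depend on the lab, so establish whether your hnRNPA1 does it before rejecting anything.

Measure every batch fresh, at two days and at five weeks. Standardize loading, storage and acquisition, include an intensity reference, weigh the rotors for water loss, and keep a frozen starting aliquot. Compare integrals rather than heights, and build separate CP and INEPT curves. Expect CP to vary by around 10% between sessions, and determine INEPT repeatability yourself.

If INEPT climbs by more than that repeatability allows, finish the series and examine the rotor contents against the aliquot on a peptide-resolving gel. Retest batches showing new fragments, using protease inhibitors and sterile handling. A rise with intact protein and stable weight belongs in that batch's aging profile.

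Set age-matched limits for each signal, and base the solidification flag on CP.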